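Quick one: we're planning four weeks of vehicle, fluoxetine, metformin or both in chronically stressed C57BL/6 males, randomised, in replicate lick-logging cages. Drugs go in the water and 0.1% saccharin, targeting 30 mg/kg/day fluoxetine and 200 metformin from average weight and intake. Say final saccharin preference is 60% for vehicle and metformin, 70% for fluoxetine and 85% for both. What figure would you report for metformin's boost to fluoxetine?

The drug starts at a concentration set from average weight and intake, so the dose each mouse swallows depends on how much it drinks. Because both the water and the saccharin are medicated, switching between them does not itself change the dose, assuming matched concentrations. Drips and losses in the bottles should be similar across the fluoxetine arms. For dose to explain the extra 15 points, the combination mice would have to drink substantially more in total, and 30 mg/kg/day is already a high dose at which a small increase should add little. Adding metformin is more likely to leave drinking unchanged or reduce it slightly. Total licks and body weights will reveal any large discrepancy.

Next the solution meets the tongue, where saccharin could mask drug bitterness and attract licks without any change in hedonic state. Your metformin arm is informative here, since it sits at the vehicle value of 60%. Taste would have to contribute nothing with metformin alone yet add 15 points alongside fluoxetine. That is possible, but it is not the likeliest reading, and a brief test with drug-free bottles would check it while fluoxetine and its metabolite are still in the body. After absorption, metformin is excreted essentially unchanged by the kidney, whereas fluoxetine is metabolised in the liver, so there is little reason to expect a large rise in fluoxetine exposure. Finally, taking saccharin licks as a share of all licks largely cancels differences in overall thirst.

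I would report a boost of 15 percentage points in saccharin preference, from 70% to 85%. As metformin alone adds nothing, the interaction on that scale is also 15 points: (85 − 70) − (60 − 60). Give its interval with cage as the treatment unit, and list the estimated achieved doses alongside it.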